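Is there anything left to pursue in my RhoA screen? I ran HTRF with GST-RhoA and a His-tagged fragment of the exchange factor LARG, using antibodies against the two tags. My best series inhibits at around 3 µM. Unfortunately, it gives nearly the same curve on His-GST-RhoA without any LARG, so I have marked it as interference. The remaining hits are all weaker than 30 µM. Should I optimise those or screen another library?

Put your best series back on the list first. Both assays contain RhoA, so one binding event could produce both curves, and matching potency is what that would look like. One plausible but unproven explanation is that some energy transfer occurs between molecules in GST dimers, and a RhoA ligand alters their association.

The deciding experiment uses His-GST with no RhoA attached. Find the concentration of His-GST-RhoA that matches your screening signal, and use His-GST at that concentration with the same antibodies and buffer. Titrate the series against both and against RhoA plus LARG. Compute R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm channel for optical effects.

If His-GST also responds near 3 µM, abandon the series. If it stays flat, measure binding to GST-free RhoA by thermophoresis or SPR, since the pattern alone could also reflect aggregation or unfolding. Binders then need co-immunoprecipitation of the native complex, normalised to bait, and a cellular RhoA activation assay.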